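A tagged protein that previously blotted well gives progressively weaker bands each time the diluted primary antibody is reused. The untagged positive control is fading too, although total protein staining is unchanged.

The reused primary is most likely wearing out. Each blot removes some antibody and carries in wash buffer, and diluted antibody also deteriorates in storage, especially in milk. The fading untagged control argues against a problem with the tag, and steady total protein staining clears loading and transfer. Make a fresh dilution from stock.

To confirm, run the positive control in duplicate, cut the membrane, and probe with old and fresh primary, imaging both together.

1. If fresh primary restores the band, discard the old solution. For future reuse, dilute in TBST with 3 to 5% BSA and 0.02% sodium azide, store at 4°C, and replace after about three to five uses. Keep azide out of HRP secondaries because it inhibits the enzyme.
2. If both are weak, suspect detection. Try fresh secondary and, if you use ECL, fresh substrate. A little diluted HRP secondary spotted on membrane should give a strong signal with working substrate.
3. If detection works, the primary stock or stored lysates may have deteriorated. Try fresh lysate with protease inhibitors, then an untouched antibody aliquot or a new vial.

You can usually rescue the faint blots by washing and reprobing with fresh primary, without stripping. For anything you plan to quantify, use a fresh dilution each time.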